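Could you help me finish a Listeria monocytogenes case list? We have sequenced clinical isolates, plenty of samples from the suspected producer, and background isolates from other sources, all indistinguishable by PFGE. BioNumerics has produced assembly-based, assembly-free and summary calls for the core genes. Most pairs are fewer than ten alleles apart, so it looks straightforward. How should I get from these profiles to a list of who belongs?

Take the summary calls, ignore missing loci pairwise, and run neighbor joining with an added outgroup as the root. Your provisional list is the clade uniting producer samples and epidemiologically linked patients.

Small distances can deceive here. A background isolate may be closer to true members than some are to each other, so a cutoff can admit it, as can UPGMA with its assumption of equal rates.

Neighbor joining isn't guaranteed either, so check that known unrelated isolates stay outside. Confirm with whole-genome MLST or SNPs, then finalize using exposure and traceback evidence.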